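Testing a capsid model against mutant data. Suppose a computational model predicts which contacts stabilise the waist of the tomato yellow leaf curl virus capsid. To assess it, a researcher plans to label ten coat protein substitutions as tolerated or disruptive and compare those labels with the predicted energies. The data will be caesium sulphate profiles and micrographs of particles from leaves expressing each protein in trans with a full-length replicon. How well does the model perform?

Labels are commonly assigned from band position and the presence of pairs, but this can make a correct model look wrong. Interface mutants of a related begomovirus, expressed in the same way, can band normally and form abundant adjacent isometric shells without detectable geminates. Such mutants would be mislabelled as tolerated. For the ten new substitutions, either kind of pair must be considered possible.

Sound labels come from the junction. Each mutant is prepared identically to a wild-type control, and 10 μL of dialysed peak material is left on a glow-discharged formvar/carbon grid for 5 minutes. The grid receives three water washes of 15–20 seconds and 2% uranyl acetate for 15 seconds, then is blotted, air dried and imaged. On coded micrographs, only pairs with a straight, full-width dividing line count as geminate.

Label a substitution disruptive when that line appears in its control alone, and grade those that retain it by frequency relative to wild type. Then assess the predicted energies against these scores.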